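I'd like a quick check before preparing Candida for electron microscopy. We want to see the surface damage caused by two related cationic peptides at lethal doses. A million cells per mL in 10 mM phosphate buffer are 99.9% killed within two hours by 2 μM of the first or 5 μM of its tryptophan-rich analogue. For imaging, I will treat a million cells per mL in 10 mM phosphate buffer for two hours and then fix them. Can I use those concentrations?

Yes, use 2 and 5 μM. Buffer killing values become unreliable when you carry them into growth medium, where salt can weaken one analogue far more than another and where cell density and exposure usually change too. Your imaging samples have the same buffer, density and two-hour treatment as your killing assay, and you want the same lethal outcome. No correction or extra titration in medium is needed. Include an untreated control, and plate an aliquot just before fixation to confirm the expected killing.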